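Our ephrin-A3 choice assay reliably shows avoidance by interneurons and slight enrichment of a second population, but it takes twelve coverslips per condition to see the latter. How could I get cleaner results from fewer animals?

I'd first work out where the variation lies, using your existing data to compare fields, coverslips and preparations. If preparations differ most, extra coverslips add little, and pairing will help more. My starting design would be three or four ephrin-A3 coverslips and matched Fc controls from every dissociation, analysed as a difference within each preparation.

- Run one titration at half, normal, double and five times your ephrin concentration, matching Fc controls to each dose in molarity and clustering antibody. Stopping cells on a stripe can take more protein than repelling others, so your enrichment may strengthen at the top dose. That's uncertain for ephrin-A3, and weak attraction can instead peak lower. Choose a dose that resolves both responses while controls show no preference.
- Get more from each embryo by plating a 30 to 50 µl drop over the pattern only, then topping up after attachment. Keep cells sparse enough to avoid clumping.
- Tile the whole usable pattern and count automatically or blind. At 100 cells, sampling error alone is about five percentage points, while at 1,000 it is about 1.6.
- Identify both populations with markers on the same coverslip, so interneuron avoidance provides an internal quality check.
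- Correct for measured stripe area, and fix the scoring time and exclusion rules beforehand.

Check too that the second population isn't simply filling space the interneurons vacate. Plating it sparsely or after sorting will tell you, and sorting is also worthwhile if it's rare.

Then use the variation between preparations to calculate how many you need. If the effect stays marginal, live imaging of boundary crossings gives more information per cell, and helps distinguish stopping from attraction.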